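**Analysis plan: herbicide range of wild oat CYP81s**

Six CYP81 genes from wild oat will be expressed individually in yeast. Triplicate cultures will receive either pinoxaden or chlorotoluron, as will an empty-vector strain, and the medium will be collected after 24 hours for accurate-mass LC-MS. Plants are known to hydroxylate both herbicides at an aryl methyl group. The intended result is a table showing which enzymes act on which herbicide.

**Targets.** Both plant metabolites are primary alcohols, which prolonged culture may convert irreversibly to acids despite host reductases. Scoring alcohols alone could therefore put false negatives in the table. We will extract these protonated ions.

| Substrate | Parent | Alcohol | Aldehyde | Acid |
|---|---|---|---|---|
| De-esterified pinoxaden | 317.186 | 333.181 | 331.165 | 347.160 |
| Chlorotoluron | 213.079 | 229.074 | 227.058 | 243.053 |

For pinoxaden, we expect a small acid peak and possibly no alcohol. For chlorotoluron, the hydroxylated product can persist, so both remain candidates.

**Positive calls.** A product must exceed the empty-vector signal and be verified by fragmentation or a standard. Acid will count as support for the initial hydroxylation, without implying that it dominates in wild oat.

**Negative calls.** Every blank pairing will be retested in microsomes, even when that enzyme oxidizes the other herbicide in cells. Either assay can miss activity, so an inactive entry requires both to be negative. If they disagree, we will match doses and measure uptake.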